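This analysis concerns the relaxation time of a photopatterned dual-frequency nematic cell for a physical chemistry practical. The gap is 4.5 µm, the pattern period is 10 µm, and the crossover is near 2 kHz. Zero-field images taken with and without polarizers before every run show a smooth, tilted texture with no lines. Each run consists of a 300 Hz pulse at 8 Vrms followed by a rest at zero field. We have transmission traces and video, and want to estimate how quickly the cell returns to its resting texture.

Align the traces at switch-off and measure recovery directly, keeping the existing pulse and rest. Normalize each trace as R(t) = [I(t) − I_on]/[I_rest − I_on], where I_on is the driven intensity and I_rest is the intensity before the pulse. Since transmission can oscillate as the retardation changes, define recovery as the time after which R stays between 0.9 and 1.1. Report the median and spread across runs, along with the temperature, and confirm that each rest was long enough to reach a plateau.

Low-frequency drive becomes an unreliable reset when a cell starts with a metastable disclination grid. Such a grid can outlast the upright alignment and partly return at zero field, so it first needs disrupting with a downward sweep through the crossover. Here, the images show that every run starts without lines, even with the polarizers removed, and the protocol contains no high-frequency step to write a network. There is nothing for a sweep to erase. The traces can be analyzed as ordinary relaxation to the line-free texture.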